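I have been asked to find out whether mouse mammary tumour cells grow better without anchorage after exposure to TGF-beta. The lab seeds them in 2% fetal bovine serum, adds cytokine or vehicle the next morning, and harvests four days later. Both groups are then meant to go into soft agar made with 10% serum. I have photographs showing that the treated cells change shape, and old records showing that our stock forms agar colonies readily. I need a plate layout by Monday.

Those records describe cells taken from full serum, whereas my vehicle cells will have spent five days in 2%. A few days in reduced serum can almost abolish colony formation in a competent line, and 10% serum in the agar need not bring it back. With only the planned pair, a cytokine that merely preserved an existing ability could appear to confer a new one. Comparing with stock cells alone could hide its effect altogether, so I need both controls.

The evidence for this is qualitative and limited to one colorectal line, so I will check our cells first.

1. I will pilot untreated cells after five days in 2% or 10% serum, using the counts to choose density and imaging. If preculture makes no difference, the original pair will do.
2. Otherwise, I will run vehicle and TGF-beta at both serum levels. Each flask gets its assigned serum from seeding, since even an attachment period in 10% might shift the baseline.
3. I will harvest everything identically into 10% serum and count each suspension three times, keeping large, granular cells in the sample.
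4. Each arm gets three wells of a 96-well plate. My starting point is 5,000 viable cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose, with 10% serum in both layers.
5. On day 14, I will divide colonies by viable cells plated and subtract vehicle from treated efficiency at each serum level. A ratio would swing wildly if the control were near zero.

I will read the 10% vehicle wells first. If they grow and viable 2% vehicle cells do not, preculture has lowered the baseline. If neither grows, I must check viability, the gel and the stock. If treated cells beat only the 2% control, I will claim an increase under that condition alone. An increase at both levels would support a broader gain.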